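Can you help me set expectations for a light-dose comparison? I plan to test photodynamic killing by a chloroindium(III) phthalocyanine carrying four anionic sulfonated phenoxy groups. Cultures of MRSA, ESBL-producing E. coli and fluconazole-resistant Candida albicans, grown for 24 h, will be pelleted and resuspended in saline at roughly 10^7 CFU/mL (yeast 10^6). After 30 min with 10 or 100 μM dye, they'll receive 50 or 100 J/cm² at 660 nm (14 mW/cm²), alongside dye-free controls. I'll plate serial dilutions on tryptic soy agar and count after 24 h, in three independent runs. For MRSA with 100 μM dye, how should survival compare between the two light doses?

The obvious expectation is that MRSA survival at 100 J/cm² will be as low as or lower than at 50 J/cm². At 14 mW/cm², the exposures take about one and two hours, and the longer one gives the dye more time to generate singlet oxygen. Indium favours the triplet state needed for this, and MRSA lacks the outer membrane that shields E. coli from anionic dyes. With 100 μM dye, a reduction of several logs is a reasonable rough expectation even at the lower dose.

Since your controls are dye-free, one might wonder whether that much indium compound kills without light. To overturn the comparison, it would have to kill so many cells by itself that little was left for light to act on. That is unlikely. The indium is held tightly in the macrocycle, so the cells are not facing 100 μM free metal, and anionic sulfonated phthalocyanines generally have little dark toxicity because they lack the membrane-disrupting character of cationic dyes. Both groups also share the same concentration and preincubation. The higher dose adds about an hour of contact, but any loss from that should be small beside photodynamic killing. A foil-wrapped sample with dye would document this, though I would not expect it to change the interpretation.

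The straightforward expectation therefore holds: heavy killing at both doses, with equal or fewer survivors at 100 J/cm². The extra killing need not be proportional to the dose. If 50 J/cm² leaves countable survivors, expect 100 J/cm² to reduce them further. If it already clears the plates, both doses will read as below detection. Plating 100 μL undiluted gives a limit of about 10 CFU/mL, so you would then report a reduction of at least roughly six logs for each.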